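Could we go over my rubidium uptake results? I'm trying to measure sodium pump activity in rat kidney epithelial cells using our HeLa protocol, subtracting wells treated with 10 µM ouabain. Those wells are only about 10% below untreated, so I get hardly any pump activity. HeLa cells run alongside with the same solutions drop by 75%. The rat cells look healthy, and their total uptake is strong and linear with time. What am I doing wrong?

Your technique is probably fine, but 10 µM ouabain is far too little for rat cells. Kidney epithelium expresses almost entirely the α1 pump isoform, and rat α1 is roughly a thousand times less sensitive to ouabain than the human version, with an IC50 on the order of 100 µM. A dose that fully blocks HeLa pumps leaves most rat pumps running, so you're subtracting away the activity you want to measure.

On the next plate, run 0, 0.01, 0.1, 0.3, 1, 3 and 5 mM ouabain in triplicate, keeping HeLa at 10 µM as your positive control. Preincubate for 15 to 30 minutes and keep the drug present throughout uptake, because it dissociates quickly from rat α1. I'd expect uptake to fall substantially and approach a plateau at a few millimolar. Use the lowest concentration on that plateau routinely, probably 2 to 3 mM.

Dissolve the ouabain directly in warm assay buffer, since scaling up a DMSO stock could add too much solvent. Its solubility in water is only around 10 mg/mL, so check for crystals. Potassium and rubidium both oppose ouabain binding, so keep their combined concentration constant, at about 5 mM or less.

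If a large fraction survives millimolar ouabain, the next suspect is the Na-K-2Cl cotransporter, which carries rubidium well and can be very active in kidney cells. You can check this on the same plate with 10 to 100 µM bumetanide, alone and with the top ouabain dose. If it removes much of the remainder, include it in both your control and ouabain wells to lower the background. It can also reduce sodium entry and slow the pump, so add it just before uptake. Anything resistant to both drugs may be entering through potassium channels, which you can test with 1 to 5 mM barium in sulfate-free buffer.

Your existing total uptake values are still valid, but the rat pump activity will need measuring again.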